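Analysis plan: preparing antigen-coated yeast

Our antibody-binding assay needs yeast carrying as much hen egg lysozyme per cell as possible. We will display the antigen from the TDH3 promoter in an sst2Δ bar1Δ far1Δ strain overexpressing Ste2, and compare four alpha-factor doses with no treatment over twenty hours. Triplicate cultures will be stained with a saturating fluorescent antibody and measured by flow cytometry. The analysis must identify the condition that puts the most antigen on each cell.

The endpoint will be background-subtracted staining per cell. Pheromone can raise displayed protein about threefold over twenty hours in this background, even from a constitutive promoter. That misleads when staining is taken as evidence of promoter regulation, and such a claim would call for a constitutive comparison and possibly a side-scatter correction. Our question concerns the amount of lysozyme on each cell. The additional protein is physically present, and correcting it away would discard the gain we want.

We will gate single cells and hold antibody concentration, cell number and detector settings constant. Cells without the display construct will be treated and stained in parallel at each dose, and their median fluorescence will be subtracted from that of the corresponding displaying cells.

For each replicate, we will report this net signal and its ratio to the net untreated signal, followed by the mean and spread across the three cultures. The results will be described as antigen per cell. We will select the condition with the highest net staining, taking the lower dose if two are indistinguishable.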